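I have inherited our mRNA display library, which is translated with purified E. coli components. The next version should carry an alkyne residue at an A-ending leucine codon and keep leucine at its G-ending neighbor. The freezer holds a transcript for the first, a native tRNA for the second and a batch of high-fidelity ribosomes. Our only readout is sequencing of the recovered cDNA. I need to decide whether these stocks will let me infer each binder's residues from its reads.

Sequencing won't tell me which tRNA won, and this pair is unevenly matched. The native tRNA can outcompete the transcript and put leucine at alkyne positions. Hyperaccurate ribosomes won't reliably stop it, because they reject third-position G:A pairs (anticodon base first) yet accept C:A. I'll keep those ribosomes and transcribe every competing isoacceptor. I have no direct evidence for display, so before selecting, I'll load equal amounts with different leucine isotopologues, translate one reporter per codon and calculate each tRNA's fraction of the overlap-corrected peptide signal.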